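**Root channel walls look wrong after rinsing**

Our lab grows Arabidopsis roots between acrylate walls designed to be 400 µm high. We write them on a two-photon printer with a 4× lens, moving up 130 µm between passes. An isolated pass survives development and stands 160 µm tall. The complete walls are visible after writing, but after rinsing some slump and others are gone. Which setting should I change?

**Accepted answer**

Most people would turn up the laser or slow the scan. Since your isolated passes already survive, neither is likely to help, and extra power may merely make the defective walls taller.

Reduce the distance between passes instead. Their 30 µm overlap may consist of barely crosslinked material that gives way in solvent. The workable distance can be around a fifth of what a lone pass implies. That factor comes from a single resin and lens, and the explanation is an inference, so measure your own limit.

Write 100 × 100 × 400 µm blocks with passes 10 to 100 µm apart, in 10 µm increments, at a few powers and speeds. Keep hatching, surface preparation and rinsing as they are for the walls. View the rinsed blocks side-on, recording survival, shape and height relative to design. Adopt the widest interval that repeatedly gives sound blocks close to 400 µm, since going tighter risks overgrowth.

Then shorten the job by increasing scan speed while blocks still hold. Finally, compare a wall's images before and after rinsing.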